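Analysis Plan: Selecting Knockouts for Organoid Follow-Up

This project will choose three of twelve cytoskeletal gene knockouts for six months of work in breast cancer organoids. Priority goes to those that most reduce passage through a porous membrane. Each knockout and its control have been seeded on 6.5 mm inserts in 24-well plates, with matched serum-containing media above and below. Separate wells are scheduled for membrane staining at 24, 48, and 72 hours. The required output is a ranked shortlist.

**Ranking variable.** Candidates will be ranked on all cells recovered beyond the membrane, relative to control at each harvest. Staining alone could promote a knockout whose cells cross normally but fall off afterward, or conceal one that sends more cells through.

**Measurements.** Every lower well will be retained. Its medium will be pelleted for a viable count. Its floor will be fixed in 70% ethanol, washed gently twice in PBS, and sampled in eight random 100× fields, or imaged completely if cells are sparse or clustered. Cell densities will be multiplied by 0.33 cm² for undersides and 1.9 cm² for floors. The endpoint is U + D, where U denotes underside cells and D denotes floor plus floating cells.

**Decision rules.** Only knockouts that lower U + D will qualify. Reduced U with a steady total will be classed as probable weakened anchoring. Steady U with increased D will be classed as greater accumulation.

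**Confirmation.** Finalists will undergo viability testing and a repeat with mitomycin C, titrated to halt division without killing. Motility will be assessed separately by wound closure.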